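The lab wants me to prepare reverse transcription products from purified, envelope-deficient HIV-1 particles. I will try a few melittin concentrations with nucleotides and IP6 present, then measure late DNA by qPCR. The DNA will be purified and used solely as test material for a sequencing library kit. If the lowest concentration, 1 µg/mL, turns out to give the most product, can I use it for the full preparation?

A hasty verdict would reject 1 µg/mL as too low, and cost me DNA for no benefit. I do remember that under about 2.5 µg/mL melittin, late products can form without added IP6. That matters when synthesis is meant to report capsid stability, and then I would need reactions with and without IP6. My product is only going into a library kit, and nobody will infer anything about the capsid from it. Yield is the right criterion. I will check it against a no-dNTP background and scale up the most productive dose, even if it is the lowest.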